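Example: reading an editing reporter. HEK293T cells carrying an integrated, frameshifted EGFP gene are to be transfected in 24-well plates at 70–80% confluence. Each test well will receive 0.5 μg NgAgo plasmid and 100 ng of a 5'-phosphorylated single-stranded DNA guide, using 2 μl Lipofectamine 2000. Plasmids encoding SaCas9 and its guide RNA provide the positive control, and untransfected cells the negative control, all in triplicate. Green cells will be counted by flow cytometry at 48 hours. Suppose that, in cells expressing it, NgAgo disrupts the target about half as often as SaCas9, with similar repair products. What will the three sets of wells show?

A cell turns green when repair of a cut leaves an insertion or deletion that restores the EGFP reading frame. Roughly a third of indels might do so, and because the two nucleases give similar repair products, that fraction applies to both.

The comparison also depends on similar delivery. Could the guide oligonucleotide crowd out the NgAgo plasmid? It adds only 100 ng to 500 ng, and 0.6 μg of total DNA with 2 μl of Lipofectamine 2000 is an ordinary load for a 24-well transfection. HEK293T cells take this up readily, so any small shift in expression would not hide activity on the scale supposed. Forty-eight hours allows time for editing and EGFP accumulation.

The untransfected wells will therefore show almost no green cells, the SaCas9 wells a clear green population, and the NgAgo wells, given the assumed activity, about half that frequency. If SaCas9 gave 10% green cells, for illustration, NgAgo would give roughly 5%, well above background in all three replicates.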